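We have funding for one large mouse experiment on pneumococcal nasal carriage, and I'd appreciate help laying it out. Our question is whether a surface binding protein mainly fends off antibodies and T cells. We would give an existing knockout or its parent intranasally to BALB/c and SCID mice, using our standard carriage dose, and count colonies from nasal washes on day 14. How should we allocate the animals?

Spend the first few on four small SCID groups: parent and knockout, each at your standard dose and at a tenth as much. Wash on day 14. You want a dose at which the parent is carried reliably while the knockout is plainly scarcer.

Without this, you could spend the budget on equal SCID counts that you cannot interpret. A dose can be low enough to show a defect in normal mice and still high enough to hide it in SCID mice. Adhesin-deficient *Borrelia burgdorferi* appears to behave this way, matching its parent at some 10^4 organisms and trailing at some 10^3. The evidence goes no further than anecdote, and pneumococci in the nose may behave differently.

Reserve the remaining animals for both strains in both hosts at a shared dose, so that host differences aren't also dose differences.

Choose your standard dose if the gap appears at both levels, or the smaller one if it appears only there. If no gap appears, test closer to the parent's carriage threshold before committing the rest.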